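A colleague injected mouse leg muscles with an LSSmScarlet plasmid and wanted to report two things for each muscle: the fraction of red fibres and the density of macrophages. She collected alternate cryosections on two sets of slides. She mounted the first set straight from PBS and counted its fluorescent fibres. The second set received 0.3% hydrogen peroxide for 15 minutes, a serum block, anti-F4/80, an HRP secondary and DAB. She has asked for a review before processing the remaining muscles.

Her procedure is sound, and she can continue unchanged. A peroxidase block becomes a problem when LSSmScarlet's own fluorescence must be read afterwards in the same section, because even 0.3% peroxide for 15 minutes can extinguish it. Her fibre counts come from slides that never met peroxide. The treated slides supply only the macrophage counts, which depend on the brown DAB deposit, so losing red fluorescence there costs her nothing. She should keep the block on those slides, where it suppresses background from endogenous peroxidase, and report both measurements as planned.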